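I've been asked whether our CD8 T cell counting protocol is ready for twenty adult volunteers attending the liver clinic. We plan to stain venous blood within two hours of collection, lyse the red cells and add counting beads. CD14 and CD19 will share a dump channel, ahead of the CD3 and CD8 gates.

One marker will be enough to get a cell thrown out, and that is safe only where the cells I want don't share it. Markers can lose their exclusivity in new surroundings: in FLT3L cultures of mouse marrow, the usual dendritic cell gate also collects precursors.

For this dump to hurt, an appreciable share of my T cells would have to bear CD14. That can happen in liver tissue, where strong cytokine producers apparently acquire it from myeloid cells. Reports of their frequency vary, so with a digest I would give CD14 its own channel and measure the fraction in each donor.

But all we're taking from these volunteers is blood, stained fresh. CD14-positive CD8 T cells are very scarce there, and the dump costs little. I'll approve the protocol as written, leaving CD14 with CD19 and counting the remaining CD3-positive CD8-positive cells against the beads.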